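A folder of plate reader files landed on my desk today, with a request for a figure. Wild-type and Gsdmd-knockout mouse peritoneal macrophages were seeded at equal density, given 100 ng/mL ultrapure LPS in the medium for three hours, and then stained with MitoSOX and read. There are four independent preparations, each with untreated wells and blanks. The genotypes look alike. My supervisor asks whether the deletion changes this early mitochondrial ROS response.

The LPS was simply added to the medium, with no transfection and no second signal such as ATP or nigericin. In mouse macrophages, three hours of that primes the inflammasome without causing pyroptosis, so both genotypes should have stayed intact.

I would distrust matching readings if wild-type cells had been rupturing. A well's fluorescence is roughly cell number times brightness per cell, and fewer, brighter cells can match a full layer of dimmer ones. Then I would ask for a repeat with and without 5 mM glycine, which holds cells together while their gasdermin pores stay active, and check that it equalized lactate dehydrogenase release. Here there is no rupture to suppress, and the files are enough.

I will subtract the blanks, divide each LPS value by the untreated value for that genotype, and average technical replicates. Then I will plot the four preparations and report the genotype difference with its confidence interval. If that interval is narrow and spans zero, I will write that the deletion has no large effect on mitochondrial ROS during priming.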